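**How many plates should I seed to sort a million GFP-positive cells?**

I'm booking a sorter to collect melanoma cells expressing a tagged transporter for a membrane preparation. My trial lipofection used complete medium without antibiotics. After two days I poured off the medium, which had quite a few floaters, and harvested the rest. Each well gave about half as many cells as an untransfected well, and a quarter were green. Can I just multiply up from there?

Try recovering the missing cells first, because extra plates simply repeat the loss. Lipofection can trigger caspase-dependent apoptosis even in gentle medium, and blocking it can substantially raise both survival and the green fraction. Add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and leave it until your 48-hour harvest. Evidence covers few lines, so compare against matched DMSO, pooling floating and attached cells. Yield per well is total cells × viable fraction × green fraction among viable cells. Divide a million by that yield, then add wells for sorting losses.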